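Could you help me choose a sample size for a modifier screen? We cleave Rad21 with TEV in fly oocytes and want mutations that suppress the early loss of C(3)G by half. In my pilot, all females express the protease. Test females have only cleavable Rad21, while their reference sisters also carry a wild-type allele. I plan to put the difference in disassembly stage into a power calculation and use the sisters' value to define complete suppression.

First, redo the pilot with reference sisters that have only cleavable Rad21 but lack the protease. Keep the TEV transgene heterozygous in the parent to obtain them.

Your present reference females incorporate cleavable cohesin and then have it cut. This can bring disassembly forward even though one Rad21 copy normally suffices. They may show about half the full phenotype, so a mutation that suppresses by half would look like a complete rescue, and your power calculation would target the wrong difference.

Score about 30 ovarioles per genotype. Calculate the full shift as the mean disassembly stage without protease minus the mean with it, both in cleavable-only females. Power the screen to detect half that shift, using the new pilot's spread to simulate Mann-Whitney tests. Define complete suppression by the protease-free value.

Keep the induced heterozygotes as a partial-loss group. Their sensitivity has not been consistent between laboratories, so measure it in your stocks against heterozygotes lacking TEV before interpreting the old pilot.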